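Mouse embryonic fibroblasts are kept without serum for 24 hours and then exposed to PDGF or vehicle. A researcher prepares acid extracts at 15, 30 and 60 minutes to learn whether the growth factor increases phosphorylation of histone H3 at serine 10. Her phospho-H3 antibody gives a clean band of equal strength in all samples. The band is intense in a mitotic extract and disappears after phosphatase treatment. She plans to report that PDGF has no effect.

**1. Do her controls justify that conclusion?**

No. They establish that binding requires phosphate, but not that every phosphorylated tail is detected. Many H3S10ph antibodies fail when neighboring lysine 9 is dimethylated. In starved human fibroblasts given EGF, that doubly modified form carries the detectable increase, so she could be overlooking a similar response.

**2. What should she measure next?**

She should blot for H3K9me2S10ph beside conventional H3S10ph and total H3. The dual-mark antibody must first pick out only its target among unmodified, K9me2, S10ph and K9me2S10ph peptides, spotted at 0.5 and 1 µg. Using BSA blocking and each antibody's linear range, she calculates fold change separately for each mark as (signal/H3) divided by the mean vehicle (signal/H3).

**3. Can she assume that the dual mark will rise?**

She cannot. The direct comparison comes from one human line at one time point, and results elsewhere are mixed. She should check both marks throughout her time course and compare cell cycle profiles, because extra mitotic cells could imitate induction.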